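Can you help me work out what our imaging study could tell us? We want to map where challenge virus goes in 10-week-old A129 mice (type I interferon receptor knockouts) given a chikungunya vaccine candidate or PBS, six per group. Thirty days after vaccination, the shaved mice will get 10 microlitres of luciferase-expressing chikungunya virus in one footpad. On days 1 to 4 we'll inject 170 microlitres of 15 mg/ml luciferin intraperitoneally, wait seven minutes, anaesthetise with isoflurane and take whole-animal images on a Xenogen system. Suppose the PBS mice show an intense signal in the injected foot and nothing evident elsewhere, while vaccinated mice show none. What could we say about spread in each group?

You could say that vaccination reduced replication in the foot to undetectable levels, but you could not say that the virus stayed in the foot in the PBS mice. It very probably spread.

An intense foot signal forces a short exposure to avoid saturation and sets the display scale, while its scattered light can obscure nearby sources. Signals from spleen, liver or deeper muscle are also heavily attenuated by tissue and may be orders of magnitude weaker. Chikungunya normally disseminates within days in A129 mice, so an apparently dark body is quite compatible with systemic infection.

The vaccinated mice have no bright source to hide anything, so their images do argue against substantial spread, provided the exposures were long enough. Short exposures chosen for the PBS feet would miss weak signals in them too.

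To map spread, cover the injected foot with opaque black material and reimage both groups at the same longer exposure. Then check serum and harvested tissues by titration or RT-qPCR to pick up infection too faint to image.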